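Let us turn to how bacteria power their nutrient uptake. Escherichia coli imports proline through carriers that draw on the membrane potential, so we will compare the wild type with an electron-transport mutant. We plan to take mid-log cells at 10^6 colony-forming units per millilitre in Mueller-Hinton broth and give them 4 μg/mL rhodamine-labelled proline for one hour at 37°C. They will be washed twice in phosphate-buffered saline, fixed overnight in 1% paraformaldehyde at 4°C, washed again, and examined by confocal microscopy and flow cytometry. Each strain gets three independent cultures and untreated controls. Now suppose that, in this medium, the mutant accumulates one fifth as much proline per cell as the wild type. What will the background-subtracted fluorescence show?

For fluorescence to reproduce the fivefold difference, the conjugate must enter as proline does and stay in the cells until measurement. Proline is only 115 Da, while rhodamine adds roughly 400 to 500 Da and usually attaches through the amino or carboxyl group needed for recognition. A carrier such as PutP, with its small binding pocket, is very unlikely to transport that molecule. What you measure will mainly be the dye's binding, permeation and efflux.

Those effects will not cancel between strains. A lower membrane potential can reduce accumulation of a cationic rhodamine, mimicking the expected defect, but it can also weaken proton-driven AcrAB-TolC efflux and make the mutant brighter. Untreated controls remove autofluorescence only, leaving both effects and any surface staining in your result.

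Retention is a further problem. Washing and overnight fixation collapse the gradients and let small soluble molecules escape, so even a transported pool would be largely lost. The remaining signal would favour dye stuck to envelopes and other cell material.

Expect weak or largely nonspecific fluorescence, with no reason for the mutant to read one fifth of the wild type. It could be similar, brighter or dimmer, and the direction cannot be settled without testing this conjugate, but none of those outcomes would measure proline uptake. Instead, measure initial uptake of tritiated or carbon-14 proline in live cells over seconds to a few minutes by rapid filtration, normalised to cell number. Use a defined medium, since Mueller-Hinton contains abundant competing proline, and include excess unlabelled proline and a transporter-deficient strain as controls.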